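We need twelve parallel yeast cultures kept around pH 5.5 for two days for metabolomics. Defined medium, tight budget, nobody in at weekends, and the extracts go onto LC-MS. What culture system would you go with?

I'd use twelve 250 mL baffled flasks, each with 25 to 50 mL of minimal medium containing both ammonium and urea, at 30°C and 200 rpm. Ammonium lowers the pH and urea raises it, so mixing them lets you use little buffer, which helps the LC-MS. Urea alone can markedly slow growth.

- Use 1.7 g/L yeast nitrogen base without amino acids or ammonium sulfate, 1% glucose, 2.5 g/L each of ammonium sulfate and urea, and about 25 mM potassium phosphate. Adjust to pH 5.5 and filter sterilize. Use a prototrophic strain if possible.
- Pilot two flasks, checking growth and pH morning and evening, because phosphate buffers weakly here and may not be enough. If drift exceeds about 0.3 units, add 20 to 50 mM MES, but have the facility test an extract for ion suppression. Avoid citrate and succinate, which would swamp metabolites you want to measure.
- Start precultures in the same medium on Monday, inoculate on Tuesday and harvest on Thursday.
- Filter the cells quickly, rinse for a few seconds to remove salts, and plunge into 40:40:20 acetonitrile, methanol and water at minus 20°C. Include a medium blank and pooled quality control samples.

Urea can change nitrogen metabolism, so if you must match ammonium data, use ammonium alone with 100 mM MES and accept more drift and carryover. Borrowed bioreactors are worthwhile only if you need control within 0.1 unit. By 48 hours the glucose will be gone, so sample earlier for exponential-phase metabolism.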